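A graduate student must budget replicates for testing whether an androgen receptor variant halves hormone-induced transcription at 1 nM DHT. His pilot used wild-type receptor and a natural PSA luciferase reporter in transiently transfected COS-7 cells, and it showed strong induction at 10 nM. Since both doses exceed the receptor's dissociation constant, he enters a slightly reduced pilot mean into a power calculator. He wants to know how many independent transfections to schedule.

A reporter's promoter can demand far more hormone than receptor affinity suggests, leaving PSA almost uninduced at 1 nM.

Why might his calculation fail? He may have almost no response to halve, so it would recommend too few replicates.

What should he measure first? Because evidence across laboratories is mixed, he should compare PSA and a tandem-element reporter himself at 0, 1, 2, 3, 5 and 10 nM.

Which numbers belong in the calculator? He needs the vehicle-subtracted mean and between-experiment standard deviation at 1 nM from a reporter that responds there, probably the tandem construct.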